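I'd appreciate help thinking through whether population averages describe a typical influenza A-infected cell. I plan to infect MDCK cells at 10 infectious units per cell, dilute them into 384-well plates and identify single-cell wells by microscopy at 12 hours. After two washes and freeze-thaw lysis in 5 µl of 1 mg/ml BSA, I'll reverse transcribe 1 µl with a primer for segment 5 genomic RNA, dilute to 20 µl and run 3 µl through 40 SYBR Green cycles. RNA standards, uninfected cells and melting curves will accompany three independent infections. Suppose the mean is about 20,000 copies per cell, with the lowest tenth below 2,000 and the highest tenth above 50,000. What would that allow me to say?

Let's follow one cell. At ten infectious units per cell, it is almost certainly infected. It is then suspended, diluted and left alone in a well, where it settles while replication continues. Handling and loss of neighbours could delay it, but it has hours to recover, and viral replication does not require cell contact. At 12 hours we wash it briefly and freeze it. Its genomic RNA has accumulated over hours and is bound by nucleoprotein, so a few minutes of washing should change little. Isolation may shift the mean, but is unlikely to create the whole spread.

Could we lose the cell or its RNA at that last stage? A badly damaged cell might wash away, but that should leave a nearly blank well, which we would treat separately. Freeze-thaw recovery will also vary, although BSA limits adsorption. To explain our range, recovery would have to differ more than 25-fold between identically treated wells, which is unlikely with prompt, cold handling. A look after washing would confirm that the cells remain.

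Next we ask whether tiny samples are simply noisy. We take one fifth of the lysate and three twentieths of the cDNA, or 3% overall. Cells with 2,000, 20,000 and 50,000 copies therefore contribute about 60, 600 and 1,500 templates. Sampling error at 60 is about 13%, or roughly 25% if reverse transcription is only 30% efficient. Our spread exceeds 4.6 PCR cycles, whereas ordinary technical scatter is roughly half a cycle, so noise can explain little of it.

We can therefore say that segment 5 genomic RNA really differs among these cells, with more than 25-fold separating the top and bottom tenths. The mean of 20,000 conceals that range and probably exceeds the median, so we should report the distribution. This describes isolated cells retained at 12 hours, and does not yet identify the cause or show how much infectious virus each releases.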